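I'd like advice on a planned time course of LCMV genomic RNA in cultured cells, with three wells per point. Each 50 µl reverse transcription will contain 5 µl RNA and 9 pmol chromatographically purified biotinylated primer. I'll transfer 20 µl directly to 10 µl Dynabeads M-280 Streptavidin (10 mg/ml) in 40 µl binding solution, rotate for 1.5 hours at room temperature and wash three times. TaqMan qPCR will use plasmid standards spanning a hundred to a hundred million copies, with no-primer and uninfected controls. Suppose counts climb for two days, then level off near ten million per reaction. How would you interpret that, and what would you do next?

I would read this as genomic RNA accumulating for two days and then reaching a real plateau, provided the no-primer and uninfected controls stay near background. That is typical of LCMV, which restrains its replication as the culture becomes fully infected, usually with little cell death.

Bead saturation might seem a way to get a false ceiling, but the amounts rule it out. You transfer 3.6 pmol of primer onto 0.1 mg of beads, which hold roughly 20 pmol of biotinylated oligonucleotide, and the purified primer brings little free biotin. The biotin load is also identical at every time point, because each cDNA simply takes the place of a primer. Ten million copies is a minute fraction of that pool, and it lies tenfold below your top standard.

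Next, I would plot the three wells per point as copies per well or per cell and report the rise and plateau. Steady RNA levels can reflect either balanced synthesis and loss or slowed synthesis, so titre the matching supernatants if you want to know whether infectious output also levels off.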